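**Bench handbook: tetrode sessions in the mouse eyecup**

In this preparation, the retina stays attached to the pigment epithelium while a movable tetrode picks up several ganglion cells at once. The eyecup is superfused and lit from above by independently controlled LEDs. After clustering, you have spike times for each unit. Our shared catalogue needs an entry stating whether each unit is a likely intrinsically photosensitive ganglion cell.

1. Before adding antagonists, compare 10 s spectra differing in melanopsin excitation. Match cones and saturate rods with both, so neither explains a difference.
2. Flag units whose firing favours the melanopsin-rich spectrum late but not equally at onset, since melanopsin acts slowly.
3. Next, block synapses and flag responders to 10 s blue light, recovering probable M1 cells.
4. **Catalogue every flagged unit.** The two sets scarcely overlap, and blockade alone misses around two thirds.
5. Run melanopsin-knockout eyecups to estimate false flags, because this approach has not worked uniformly elsewhere.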